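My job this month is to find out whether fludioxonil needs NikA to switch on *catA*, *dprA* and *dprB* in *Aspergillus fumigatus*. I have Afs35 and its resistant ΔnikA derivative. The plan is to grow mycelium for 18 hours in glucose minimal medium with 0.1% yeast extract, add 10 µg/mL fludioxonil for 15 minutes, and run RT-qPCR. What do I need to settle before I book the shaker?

Under these conditions, ΔnikA still partly induces all three genes at 10 µg/mL, despite being resistant. At 0.1 and 1 µg/mL, wild type induces them and the mutant doesn't. With only the planned dose, I would see both strains respond and underrate NikA.

So my main change is to give both strains vehicle, 0.1, 1 and 10 µg/mL, with the solvent held constant. I'll keep the 15-minute harvest and add later ones, in case the mutant is merely slow.

If that range misses the wild-type response, I'll measure our own IC90, the concentration that cuts growth by 90%, and try about 1, 10 and 100 times that. It should be near 0.1 µg/mL on plates, though the scaling is just a first guess and may not carry over to flasks.

I'll freeze material for phospho-SakA blots as well as RNA. Each strain gets compared with its own vehicle and with untreated wild type, because resting ΔnikA has raised phosphorylation but normal transcript levels. That strong band could mask a small rise. Growth gets its own plates, at 0.03 and 0.1 µg/mL, since it answers a different question.

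Is lowering the dose sure to work? No, although it does separate these strains in this medium at this age and treatment time. The pattern varies with conditions: in 9-hour AMM cultures treated for 2 minutes, phosphorylation needs NikA even at 10 µg/mL. My later harvests might also show that NikA just speeds up or sensitizes one response, so I won't discard the high-dose signal as an artifact.

If my mutant stays silent throughout while wild type responds, I'll keep 10 µg/mL. If it tracks wild type until both fall silent, I'll conclude that NikA isn't needed. If, as I expect, it responds only at the top, I'll judge dependence at 0.1 and 1 µg/mL, after confirming wild-type induction there.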